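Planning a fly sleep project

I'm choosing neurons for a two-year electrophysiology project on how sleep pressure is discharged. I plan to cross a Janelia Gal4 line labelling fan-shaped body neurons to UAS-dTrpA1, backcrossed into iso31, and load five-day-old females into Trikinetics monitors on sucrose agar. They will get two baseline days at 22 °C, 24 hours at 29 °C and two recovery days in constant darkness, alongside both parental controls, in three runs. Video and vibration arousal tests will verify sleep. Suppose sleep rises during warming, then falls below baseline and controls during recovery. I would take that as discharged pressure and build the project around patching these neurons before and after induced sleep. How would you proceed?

Two years of patching would rest on the sleep effect coming from the cells under the electrode, so I am working through what else could produce this pattern.

Warming alters fly sleep and can cause its own aftereffects, but both parental controls experience the same shift. Beam counts could confuse paralysis or grooming with sleep, which video and vibration tests address. Backcrossing reduces background concerns. Constant darkness allows some circadian drift, although a phase shift alone should mostly redistribute sleep across two recovery days. Reduced sleep afterwards could also reflect hunger after a day of little feeding, or adaptation in overdriven neurons. Those possibilities make discharged pressure a working interpretation, but they are reasonable things for the project to explore if the cells are right.

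That leaves the question of where dTrpA1 is actually expressed. A Janelia line is an enhancer fragment, and being chosen for its fan-shaped body pattern does not confine it there. Such lines often also label ventral nerve cord neurons, which a brain dissection leaves behind, and sometimes peripheral cells. Warming the whole fly activates all of them. Ascending cord neurons could induce real, reversible sleep followed by a real reduction in sleep need, passing every planned test. Neither parental control would expose this, since neither expresses the channel through that driver. I could then patch fan-shaped body cells that did not cause the sleep, and any changes in them might reflect only their own day of forced firing.

I think this risk is substantial, although I cannot tell whether it affects this particular line. Before committing, I would make one change: repeat the experiment with expression restricted to the fan-shaped body neurons, using a split-Gal4 or similar intersection verified by imaging both brain and cord. I would build the project around those cells only if both the induced sleep and the subsequent fall persist.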